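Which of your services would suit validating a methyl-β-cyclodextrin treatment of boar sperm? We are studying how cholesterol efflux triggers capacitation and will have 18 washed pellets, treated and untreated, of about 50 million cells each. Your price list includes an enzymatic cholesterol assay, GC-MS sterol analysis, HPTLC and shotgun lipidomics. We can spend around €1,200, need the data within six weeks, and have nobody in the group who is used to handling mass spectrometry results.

The enzymatic cholesterol assay is the best fit, with HPTLC added if the budget allows. The assay directly tests whether treatment lowered cholesterol, is usually the cheapest option, and gives results you can handle in a spreadsheet. Your budget allows about €67 per pellet, so have the quote confirm extraction, VAT and delivery within six weeks.

1. Request lipid extraction and fluorometric total cholesterol in duplicate. Fifty million sperm should be ample.
2. Wash away all cyclodextrin and BSA, since both carry the extracted cholesterol.
3. Count cells after the final wash and report cholesterol per million sperm, because residual BSA distorts protein normalisation.
4. Pair treated and untreated samples by ejaculate, ideally from at least three boars, and have all 18 run together.
5. Store pellets at -80 °C and ship on dry ice. If possible, save cell-free incubation media and a medium blank to confirm efflux.

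GC-MS is the better choice if you expect a drop below about 10 to 15% or want desmosterol measured separately. Request finished concentrations so that nobody has to interpret spectra. Shotgun lipidomics exceeds what you need and probably your budget.

HPTLC is useful because cyclodextrin can also remove phosphatidylcholine and sphingomyelin. This varies between systems and may not happen in boar sperm, so check at least three pairs of the same extracts, as amounts per million sperm. If either falls, you can't attribute capacitation to cholesterol loss alone, even if cholesterol add-back prevents it.

Before freezing, check viability, motility and a capacitation marker on matched aliquots, because cholesterol loss alone cannot distinguish capacitation from damage.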